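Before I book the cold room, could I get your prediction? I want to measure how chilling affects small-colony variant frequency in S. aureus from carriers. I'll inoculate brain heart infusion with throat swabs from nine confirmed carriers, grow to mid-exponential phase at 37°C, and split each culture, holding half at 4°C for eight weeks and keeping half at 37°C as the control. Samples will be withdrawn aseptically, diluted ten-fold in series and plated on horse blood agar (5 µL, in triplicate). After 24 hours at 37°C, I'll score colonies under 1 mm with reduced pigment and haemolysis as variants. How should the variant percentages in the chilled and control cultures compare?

Following the material from the start, the swab delivers a whole throat community. Being a confirmed carrier means S. aureus is present, but it is usually outnumbered by streptococci, Neisseria and other commensals. Brain heart infusion grows many of these well, and horse blood agar does not exclude them. At 24 hours, many throat streptococci naturally form pale colonies under 1 mm with little or only greenish haemolysis, so they would meet your definition. Contamination during sampling is a minor concern with aseptic handling, because the lookalikes are already in the inoculum. True variants are usually a small minority, so even a few percent of commensals could swamp them.

The two temperatures also do more than apply or withhold cold. At 4°C, much of the starting mixture is preserved while species die at different rates. At 37°C, the broth is exhausted within a day or so, followed by weeks of starvation, altered pH and possible evaporation. That changes the species mix and can itself select variants, so it is not an unstressed control.

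Finally, the plate records recovery speed. Cold-injured normal cells may start late and look small at 24 hours, while true variants can need 48 to 72 hours to appear.

I would expect plenty of tiny colonies even before chilling, and quite possibly a higher percentage in the chilled arm as streptococci die off in spent warm broth. That direction is uncertain, and either way the comparison would mainly reflect species survival and could not give you S. aureus variant frequency. Before booking, isolate and confirm S. aureus from each carrier, then start from pure cultures. Include a time-zero sample and freshly grown controls, read plates at 24, 48 and 72 hours, and subculture small colonies and confirm their identity by MALDI-TOF or nuc PCR, since variants can give weak coagulase reactions.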